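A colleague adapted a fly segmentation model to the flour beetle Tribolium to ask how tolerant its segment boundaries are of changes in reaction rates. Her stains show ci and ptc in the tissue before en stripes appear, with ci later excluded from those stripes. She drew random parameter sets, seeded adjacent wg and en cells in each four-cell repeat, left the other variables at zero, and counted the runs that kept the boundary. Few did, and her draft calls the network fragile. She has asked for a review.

In a multistable network, the final pattern depends on the starting concentrations as well as the parameters. These runs begin without regulators that the stains show are present. While the repressor CN builds up, WG can activate en in the wrong cells, so sets capable of holding the boundary are scored as failures. The screen should be repeated as follows.

1. List the species present at the starting stage. Here they are ci, ptc and their products CI, CN and PTC.
2. Isolate them in one cell with EN and HH at zero, and solve for the state where all five derivatives vanish. Do this afresh for every parameter set, since the levels depend on the rates. Use a root finder with several guesses to check uniqueness, because integration may end partway through an oscillation.
3. Assign the solution to all cells outside the en stripe, including wg cells, and keep these species at zero inside it. This is the change that matters most.
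4. Set wg and WG to 1 in one cell per repeat, and en and EN to 1 in its posterior neighbor. Leave everything else, including hh, at zero.
5. Optionally, solve the linear WG transport and decay equations at steady state with wg held at 1 in its stripe. Expect little further gain.

Next, compare steady-state levels with the half-maximal constants. Intracellular WG must exceed the constant for wg autoactivation in the wg cell and stay below it in the neighbor, counting imported WG. Extracellular WG reaching the en cell must exceed the constant for en activation, and CN in cells without EN must exceed that for en repression. If many sets pass but fail in simulation, suspect the start.

The draft should report both starts on the same sets. A several-fold difference is plausible, though that expectation rests on one fly model. It should also acknowledge that steady state only approximates early expression and makes the target easier to reach.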